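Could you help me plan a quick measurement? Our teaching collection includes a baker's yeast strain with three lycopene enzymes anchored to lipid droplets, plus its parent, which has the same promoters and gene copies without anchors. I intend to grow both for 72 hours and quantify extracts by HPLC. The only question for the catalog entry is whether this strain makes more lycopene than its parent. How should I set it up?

The usual test is to compare the strain with its parent, and its weakness is that it can't reveal whether one anchor would have done better. That matters when you are choosing a production design. Several anchored enzymes can yield less than half as much as the best single fusion, though labs differ on this, so you would check against that fusion before adopting a combination.

Your catalog, however, asks only whether the existing strain exceeds its parent. No yield from a single fusion could change that answer, so your two strains are enough.

Start three independent cultures of each at the same density, in one batch of medium, and shake them together for 72 hours. Harvest and extract them identically, keeping the extracts out of the light. Quantify against a lycopene standard curve, and report each mean with its spread, along with a confidence interval for the difference.

Go ahead with those six flasks, and list the strain as the higher producer if it is clearly ahead.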